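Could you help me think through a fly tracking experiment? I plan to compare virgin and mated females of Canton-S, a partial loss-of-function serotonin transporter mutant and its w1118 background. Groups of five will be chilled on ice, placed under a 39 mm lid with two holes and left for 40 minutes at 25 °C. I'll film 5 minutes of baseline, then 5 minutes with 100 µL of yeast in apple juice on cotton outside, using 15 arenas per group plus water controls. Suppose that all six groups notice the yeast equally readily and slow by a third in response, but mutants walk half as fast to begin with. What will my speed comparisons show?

Odour diffuses through the lid holes, and tracking compares each arena with its own baseline, separating the response from ordinary walking speed. Poor smell could mimic a weak response, but all your groups notice the yeast equally, so that doesn't apply.

You'll see mutants walking half as fast both before and during exposure, with every group falling to two-thirds of baseline. For illustration, w1118 might drop from 6 to 4 mm/s and mutants from 3 to 2. Their smaller absolute drop simply reflects their slower start. Analyse log speeds against the water controls, using arenas as replicates. Expect effects of genotype and yeast, with the same proportional response regardless of genotype or mating.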